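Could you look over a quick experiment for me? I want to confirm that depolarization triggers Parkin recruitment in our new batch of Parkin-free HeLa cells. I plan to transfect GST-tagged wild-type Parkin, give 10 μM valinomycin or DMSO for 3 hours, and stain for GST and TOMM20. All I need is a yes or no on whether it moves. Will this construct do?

Yes, it will. The time to worry about GST is when you use catalytically dead C431A to ask whether recruitment needs ligase activity. GST, like the Ash tag, lets that mutant accumulate on depolarized mitochondria and hides the defect seen with HA or EGFP.

You are using wild type and asking only whether depolarization makes it move. Wild type also moves when tagged with HA or EGFP, so the GST fusion gives the right answer to that question.

Split one transfection between the valinomycin and DMSO coverslips, treat for the 3 hours you planned, and fix and stain them together. Image both with the same settings, choosing cells with comparable expression. Count the fraction in which Parkin concentrates on TOMM20-positive mitochondria, ideally without knowing which coverslip is which, and repeat on separate days.

A clear increase over DMSO is your yes. There is no need to reclone or add a second tag, so go ahead with the GST plasmid.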